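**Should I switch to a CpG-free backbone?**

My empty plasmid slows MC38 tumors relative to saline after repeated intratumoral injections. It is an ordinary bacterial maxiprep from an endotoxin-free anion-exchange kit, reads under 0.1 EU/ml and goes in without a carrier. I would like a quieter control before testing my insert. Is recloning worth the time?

Repurify before you reclone. Endotoxin testing misses some bacterial immunostimulants, and Triton X-114 extraction can largely eliminate empty-vector activity without touching the CpGs.

Put control and therapeutic plasmids through three rounds with 0.03 volumes of equilibrated detergent. Each time, chill, warm to 37°C, spin at room temperature and keep the upper phase. Finish by precipitating with isopropanol and washing.

The evidence is slim, so compare tumor growth with saline and with the same batch before and after extraction. Pursue the backbone only if the slowing persists.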